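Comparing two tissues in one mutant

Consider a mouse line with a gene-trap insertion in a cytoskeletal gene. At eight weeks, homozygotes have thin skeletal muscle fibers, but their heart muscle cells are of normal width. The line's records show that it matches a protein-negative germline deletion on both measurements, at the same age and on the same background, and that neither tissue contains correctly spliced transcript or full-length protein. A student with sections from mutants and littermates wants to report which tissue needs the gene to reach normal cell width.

A spared tissue can mislead when splicing around a trap leaves enough protein for that tissue's needs. An untested trap therefore calls for comparison with a verified deletion, however strong its other defects. This line has already passed that comparison for the tissues, measurement, age and background in question, so it needs no replacement. The student should compare mean cell widths per animal between genotypes and report confidence intervals. If the cardiac interval excludes a meaningful difference, the ordinary reading stands: skeletal fibers need the gene for normal width, and heart cells do not.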